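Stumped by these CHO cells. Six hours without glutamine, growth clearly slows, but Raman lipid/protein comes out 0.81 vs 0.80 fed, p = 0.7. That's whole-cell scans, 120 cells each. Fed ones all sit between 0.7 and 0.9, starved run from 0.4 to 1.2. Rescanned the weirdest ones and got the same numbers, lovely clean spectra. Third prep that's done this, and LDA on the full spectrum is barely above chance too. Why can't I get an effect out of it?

You have an effect: starvation has made the range about four times wider. With clean rescans and three preps agreeing, that looks real. Your test compares means, and LDA also relies on a difference in means, so both miss cells moving in opposite directions.

Plot every cell's ratio by prep to see whether you have one broad population or distinct subgroups. Then compare spread with a Brown-Forsythe test within each prep. Report the starved/fed ratio of standard deviations for all three, since preps are your true replicates. The percentage of cells outside the central 95% of fed values makes an intuitive second readout. If you want a classifier, subtract each prep's fed mean spectrum from all its cells, then try QDA on a few principal components or a radial-kernel SVM, holding out one prep at a time. Either can separate both tails from the centre, which one straight boundary cannot. Some starved cells will still look fed, so judge each culture by the fraction of cells called starved.

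My best guess at the biology is that some cells stall and store lipid while others consume their droplets, perhaps depending on their cell cycle stage at withdrawal. Stable subpopulations are the next candidate, since CHO lines are heterogeneous and cells can differ in glutamine synthetase expression.

The quickest check is in your existing scans. Average the highest and lowest fifths of starved cells separately and subtract the fed mean from each. Changes near 2850 and 1745 cm⁻¹ point to stored lipid, whereas changes at 1003 cm⁻¹ suggest the protein denominator is moving. Also plot the ratio against cell size and acquisition order, since a long session on live cells could turn six hours of starvation into ten.

Next time, specify spread as your endpoint beforehand and add a glutamine refeed to see whether it narrows again. Run BODIPY 493/503 with DNA and viability stains, after Raman or by flow cytometry on a parallel sample, to confirm the lipid spread and see whether the extremes track cell cycle or dying cells. If neither explains it, starve a few subclones. Tight but different responses would point to inherited variation.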